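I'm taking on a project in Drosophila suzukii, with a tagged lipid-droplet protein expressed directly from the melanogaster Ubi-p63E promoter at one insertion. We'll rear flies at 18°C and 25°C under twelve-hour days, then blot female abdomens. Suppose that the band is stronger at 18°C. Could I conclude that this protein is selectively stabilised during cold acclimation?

That inference treats the expression system as a constant while the environment changes. Yet a steady-state level reflects supply as well as loss, and an always-active promoter doesn't promise a fixed supply. I could mistake a property of my construct for an adaptation of the fly.

In melanogaster, Ubi-p63E transgenes at 86Fb yield more MSL1 and MSL2 at 18°C than at 25°C, against the GAL4/UAS trend. The responsible step is unknown, and I can only suspect something similar in this species.

So a stronger band wouldn't be enough. I'd quantify it across independent rearings against twofold dilutions, measure transgene RNA, and blot the endogenous protein in wild-type flies. I'd also test an unrelated reporter with the same promoter and site. If that rises equally, I can't claim selectivity. If only my protein rises, with RNA unchanged, I'll measure its turnover before calling it stabilised.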